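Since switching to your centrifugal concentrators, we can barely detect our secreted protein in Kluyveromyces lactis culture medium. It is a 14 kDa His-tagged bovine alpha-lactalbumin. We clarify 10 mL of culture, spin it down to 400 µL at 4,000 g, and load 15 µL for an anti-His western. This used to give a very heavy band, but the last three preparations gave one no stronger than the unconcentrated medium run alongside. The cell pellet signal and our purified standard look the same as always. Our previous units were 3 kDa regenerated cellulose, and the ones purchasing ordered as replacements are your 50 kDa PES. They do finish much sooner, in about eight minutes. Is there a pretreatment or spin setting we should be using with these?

No pretreatment or spin setting will fix this, because the 50 kDa cutoff is too large for a 14 kDa protein. Your alpha-lactalbumin is almost certainly passing through the membrane, so you need to go back to 3 kDa units.

Reducing 10 mL to 400 µL should concentrate it up to 25-fold, but a protein that passes freely stays at its starting concentration, just as your blot shows. The faster spin also fits, and the unchanged pellet signal and standard argue against an expression or detection problem.

1. Reorder 3 kDa regenerated cellulose, which you know works. A 3 kDa PES unit should also be suitable, but compare recovery once. Aim for a cutoff of a third to a half of the protein's mass or less, which makes 5 kDa reasonable and 10 kDa marginal.
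2. Rescue any flow-through you kept, since it should hold about 96% of the protein. If it has been stored cold or frozen, simply concentrate it in a 3 kDa unit.
3. For confirmation, blot 15 µL each of starting medium, retentate and flow-through. All three bands should be about equal. A blank flow-through would instead suggest binding to the membrane, for which regenerated cellulose is also the remedy.
4. Run the new units at 4,000 g, if rated for it, and expect your old spin times, often 30 to 60 minutes. Rinse the membrane with the retentate before collecting it to improve recovery.

If you need a blot before they arrive, precipitate 1 mL of medium with 10% final TCA for 30 minutes on ice. Spin at top speed in a cold microfuge for 15 minutes, wash twice with cold acetone, and dissolve in 40 µL of sample buffer, adding a little Tris base if it turns yellow. This gives the same 25-fold concentration, although the protein is denatured.

Ask purchasing to mark the cutoff as not substitutable on future orders.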